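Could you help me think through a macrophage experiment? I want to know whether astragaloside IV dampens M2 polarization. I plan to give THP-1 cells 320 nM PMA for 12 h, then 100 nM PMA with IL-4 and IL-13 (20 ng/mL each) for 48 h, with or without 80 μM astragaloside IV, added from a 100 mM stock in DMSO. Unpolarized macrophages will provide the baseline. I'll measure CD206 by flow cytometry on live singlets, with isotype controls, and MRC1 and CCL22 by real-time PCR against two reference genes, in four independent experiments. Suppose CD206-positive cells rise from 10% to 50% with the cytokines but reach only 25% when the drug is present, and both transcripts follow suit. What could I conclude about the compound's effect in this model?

The straightforward reading is that astragaloside IV dampens M2 polarization. The cytokines add 40 percentage points of CD206-positive cells over baseline, and with the drug they add only 15, so roughly 60% of the induced response is lost. The fall in MRC1 suggests that the change involves expression of the gene as well as the amount of receptor on the surface, and CCL22 extends the effect to a second IL-4/IL-13 target. Gating on live singlets and normalizing to two reference genes also make simple cell loss a poor explanation.

What could undo this is the solvent, since DMSO can alter macrophage behaviour and it arrives along with the drug. However, taking a 100 mM stock to 80 μM is a 1,250-fold dilution, which leaves 0.08% DMSO. That is within the range THP-1 cells routinely tolerate, and substantial effects on their activation generally need several times more, towards 0.5 to 1% and above. For the solvent to account for your result, this small amount would have to remove more than half of a strong cytokine response, which is very unlikely. Adding the same 0.08% to the comparison wells is ordinary practice and costs nothing, but I would not expect it to move your numbers appreciably.

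The straightforward reading therefore holds. Provided the difference is consistent across the four experiments, analysed with each experiment as one matched replicate, you can conclude that 80 μM astragaloside IV partially inhibits IL-4/IL-13-induced M2 polarization of PMA-differentiated THP-1 macrophages, as measured by surface CD206 and by MRC1 and CCL22 expression.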